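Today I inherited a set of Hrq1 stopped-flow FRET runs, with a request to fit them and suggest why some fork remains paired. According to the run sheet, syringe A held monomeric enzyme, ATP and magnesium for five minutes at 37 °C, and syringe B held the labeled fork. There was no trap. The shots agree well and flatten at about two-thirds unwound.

Syringe A already contained ATP and magnesium, and DNA arrived last. Hrq1 can lose roughly half its yield when it waits on DNA and is started with ATP, but that did not happen here. Reversing the syringes is therefore not my next job.

I will fit the traces as usual, using one exponential or two if needed, and record the amplitude with its conditions. For the remaining duplex, I will check the ordinary suspects: how fast the separated strands reanneal, whether the enzyme loses activity, and whether ATP runs low.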